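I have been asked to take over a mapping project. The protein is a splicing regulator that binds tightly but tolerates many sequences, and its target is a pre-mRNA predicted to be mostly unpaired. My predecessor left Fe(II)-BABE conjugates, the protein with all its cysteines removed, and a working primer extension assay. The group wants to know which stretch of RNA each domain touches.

My instinct is to keep everything pure so that nothing soaks up radicals. But this protein will find weak sites all along a naked transcript, and it will cut wherever it lands. A little nuclear extract may give me a clearer map, probably because its own RNA-binding proteins take up those places. That can be worth some scavenging. I cannot borrow our reticulocyte lysate, whose catalase would consume the peroxide.

I will pick the construct with the fewest binding sites, since alternative registers could blur the cuts. After a brief spell at 95°C and snap cooling, the RNA goes in at 0.1 µM, buffered with 20 mM HEPES-KOH at pH 7.4, plus 100 mM KCl and 2.5 mM MgCl₂. Then comes the important addition, splicing-competent nuclear extract at 9% by volume. I will include 1 mM ATP and 20 mM creatine phosphate, though I do not know that they are needed.

I must not skimp on conjugate, because saturation in buffer guarantees nothing among competitors, even at a dissociation constant around 10 nM. I will start with 0.9 and 1.2 µM in separate 33 µL mixtures. My reference will be mock-conjugated cysteine-free protein in that same extract.

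The tubes get 30–45 minutes at 30°C, 5–10 minutes of chilling, and 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂. One volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol ends the reaction before RNA recovery and primer extension.

Having normalized to constant background bands, I will divide by the reference, counting twofold or more as strong and 1.2–2 as weak pending repeats. The case for extract is thin, so I will titrate with and without it and let reproducible ratios decide. Finally, the variants must still regulate splicing, and cuts must vanish with binding-surface or RNA-site mutations. Even then, a contact need not be functionally required.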